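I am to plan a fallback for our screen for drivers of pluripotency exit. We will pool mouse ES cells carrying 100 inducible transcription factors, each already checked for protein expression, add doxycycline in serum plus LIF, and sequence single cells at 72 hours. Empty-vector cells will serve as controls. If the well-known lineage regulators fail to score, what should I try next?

Silent constructs would be everyone's first suspect, but the protein checks take care of that.

What bothers me more is that we flip a switch and then look only once, days afterwards. A system that keeps replacing its contents can wipe out a large initial change in that time. I remember that blocking dynamin in the larval fly gut makes fat droplets pile up within hours, yet few remain after a day, possibly because uptake also breaks down. Waiting longer there only makes the block look less effective.

My equivalent of the droplets would be the differentiating cells. If they fall behind the rest of the pool, the best regulators will have too few cells to test. I might then blame LIF, extend the induction, and lose even more of them.

That is a real liability in this medium. Strong factors overhaul expression in 12–24 hours despite LIF, and their cells subsequently divide more slowly and die more often. So my fallback is a 24-hour harvest, and I should really propose it as the main run, with 72 hours as an optional second sample. I'll confirm the timing on a few strong and weak factors grown separately, checking markers, counts and death at 12, 24, 48 and 72 hours. Early hits stay on the list even if they disappear later.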